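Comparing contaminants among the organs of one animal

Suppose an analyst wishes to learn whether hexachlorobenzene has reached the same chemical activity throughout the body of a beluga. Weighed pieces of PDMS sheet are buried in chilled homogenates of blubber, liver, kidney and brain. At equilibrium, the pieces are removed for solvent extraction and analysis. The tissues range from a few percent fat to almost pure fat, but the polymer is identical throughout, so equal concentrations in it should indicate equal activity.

The solvent, however, also recovers contaminant held in lipid that has migrated into the polymer. This contribution is specific to the tissue, and differences of at least twofold should be anticipated. Fat content is no guide to it. A piece kept in brain typically becomes about 0.3% heavier, while one kept in kidney, a leaner organ, becomes about 0.6% heavier. Neither a common correction nor one proportional to fat content is therefore sound.

Instead, each piece is wiped, briefly rinsed with water, dried and reweighed on a microbalance before extraction. Its polymer concentration follows from a mass balance:

C = A/[m(1 + Kf)]

Here A is the analyte amount after blank subtraction, m is the original mass, f is that piece's fractional gain, and K is the compound's lipid/PDMS partition coefficient, for which 23 is a rough default.

Ignoring the difference raises a kidney-to-brain ratio by around 7%, which matters chiefly when organs are nearly equal. The typical gains rest on sparse evidence and should be measured anew, with replicates, for each species, polymer and temperature.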